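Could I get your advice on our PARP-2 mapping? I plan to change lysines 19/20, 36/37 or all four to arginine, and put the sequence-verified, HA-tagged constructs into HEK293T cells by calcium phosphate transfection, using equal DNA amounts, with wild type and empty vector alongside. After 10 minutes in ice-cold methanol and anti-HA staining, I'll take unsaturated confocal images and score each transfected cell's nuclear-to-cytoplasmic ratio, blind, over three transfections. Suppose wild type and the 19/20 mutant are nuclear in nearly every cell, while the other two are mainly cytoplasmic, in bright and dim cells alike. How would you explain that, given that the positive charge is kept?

Arginine keeps the charge but changes the side chain's shape and hydrogen bonding, so whatever reads this site probably needs lysine itself. Could the mutants simply differ in stability and accumulate to different levels? To produce your pattern, abundance would have to drive localization, for example by saturating import. But you're measuring a ratio within each cell, and dim and bright cells agree, so that doesn't explain it.

The 19/20 mutant behaves like wild type, and the quadruple like the 36/37 mutant, which puts the requirement at 36/37. Classical nuclear localization signals bind importin alpha through individual pockets, and the key one strongly prefers lysine and accommodates arginine poorly. Arginine also prevents lysine modifications such as acetylation, but you needn't invoke those to explain the result, and imaging wouldn't establish a role for them.

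So lysine 36, lysine 37 or both are needed for nuclear accumulation, while lysines 19/20 are dispensable. Most likely, you have disrupted a nuclear localization signal that importin alpha recognizes by its specific side chains as well as its charge.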